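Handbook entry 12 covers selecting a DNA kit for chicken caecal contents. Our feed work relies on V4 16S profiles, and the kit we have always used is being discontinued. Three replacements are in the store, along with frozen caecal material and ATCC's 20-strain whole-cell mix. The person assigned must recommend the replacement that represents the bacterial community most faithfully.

1. Buy another supplier's whole-cell mock too, because a product can miss its own label. ATCC's can show over 30% Bacillus instead of 6% with otherwise good kits.
2. Extract both mocks in duplicate with every kit, so that kit faults and product faults can be separated.
3. Divide observed genus shares by copy-number-adjusted expectations to expose shared errors.
4. If every kit severely skews one mock alike but recovers the other, rank on the other and report both. Matching the skewed product could reward bias.
5. Try another lot, since evidence for this excess is limited.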